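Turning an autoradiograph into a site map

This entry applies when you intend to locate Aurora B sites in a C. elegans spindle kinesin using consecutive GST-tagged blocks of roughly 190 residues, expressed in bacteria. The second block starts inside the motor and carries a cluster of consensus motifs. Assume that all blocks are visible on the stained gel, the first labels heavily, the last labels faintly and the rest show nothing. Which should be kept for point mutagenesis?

Keep the first and last, and retest every blank block that has predicted sites before deciding on it. A kinesin fragment beginning within the motor can give no Aurora B signal although a shorter piece of it is phosphorylated efficiently. This is established for only one pair of fragments, so find out directly whether your second block does the same.

1. Build a shorter construct that preserves the motif cluster. Choose its ends from the positions of the sites, as there is no standard length. Obtain folded full-length protein as well if you can.

2. Put the short construct and its parent block in the same experiment at matched loading. Supply INCENP with Aurora B, and include a known substrate.

3. Add kinase-dead, tag-only and no-substrate reactions. Aurora B labels itself, so disregard bands found in any of them.

4. Interpret the pair. Signal from both means that the region stays and the original assay is suspect. Signal from neither, with the known substrate labeled, means lower priority but not exclusion. Signal from the short construct alone means that the region stays.

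5. Find the modified residue by mass spectrometry or alanine substitution, then seek evidence in native protein. Until you have that, call it a candidate, since truncation may have exposed a site that is normally out of reach.

6. Test alanine and glutamate substitutions for rescue of a null mutant, checking expression and including wild type. When only wild type rescues and both mutants are expressed, the residue is important. That result does not establish that it carries a phosphate.

Resist giving all the mutagenesis to the heaviest band. Sites in a brightly labeled N-terminus can be mutated with viability partly or fully preserved, while a motor serine in an unlabeled fragment can be required for rescue. Take the first and last blocks forward, and add the second if either version of it labels.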